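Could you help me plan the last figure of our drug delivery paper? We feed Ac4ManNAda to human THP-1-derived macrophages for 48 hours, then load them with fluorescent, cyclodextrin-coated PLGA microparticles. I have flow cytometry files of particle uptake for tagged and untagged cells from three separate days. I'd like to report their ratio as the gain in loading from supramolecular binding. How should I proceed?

That ratio could credit binding for uptake caused by activation. In RAW 264.7 cells, tagging alone elevates CD11b and gives roughly lipopolysaccharide-level CD86 and F-actin, without nitric oxide. Whether THP-1 cells respond similarly needs checking, so measure those markers without particles after vehicle, Ac4ManNAda, amantadine (up to 800 µM), fivefold ManNAc and dose-matched Ac4ManNAc. Then report binding as coated minus bare particle uptake within one tagged batch, confirming it with amantadine-preblocked particles. Report activation separately as tagged minus untagged uptake of bare particles.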